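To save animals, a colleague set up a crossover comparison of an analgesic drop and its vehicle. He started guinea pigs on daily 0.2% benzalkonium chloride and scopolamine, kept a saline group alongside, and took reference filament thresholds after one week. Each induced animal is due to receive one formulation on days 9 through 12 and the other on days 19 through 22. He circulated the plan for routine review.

A crossover needs a reasonably stable condition, and these periods fall in opposite states. The first coincides with corneal injury and near-anesthesia, leaving almost no touch response to relieve. The second coincides with the hypersensitivity that emerges despite continued exposure. Balancing the treatment order cannot make those periods equivalent.

He should postpone both periods and repeat the reference measurement on day 21, with veterinary surveillance and stopping rules for ulcers in the meantime. Following noncontact observations, he should retract the filament from 60 mm in 5 mm decrements until two of three contacts elicit blinking. Animals qualify when they respond at longer lengths than the saline group and remain dry, with swelling and ulcers largely healed. Support for the exact day is slim, so those findings should decide entry.

Both periods and an adequate washout can then follow from day 22, with induction maintained throughout. Sensitivity may still climb, so each period needs concurrent vehicle animals, and the analysis needs a period term. Any apparent benefit accompanied by a worsening cornea should not be credited.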